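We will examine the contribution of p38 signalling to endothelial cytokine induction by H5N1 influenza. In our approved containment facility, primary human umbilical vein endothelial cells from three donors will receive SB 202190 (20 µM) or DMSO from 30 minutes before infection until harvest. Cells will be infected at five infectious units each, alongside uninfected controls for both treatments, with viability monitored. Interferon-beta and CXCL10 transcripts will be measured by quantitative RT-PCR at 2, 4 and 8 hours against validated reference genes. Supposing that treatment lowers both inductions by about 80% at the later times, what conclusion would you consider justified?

Interpretation depends on what the treatment changes besides p38 activity. Matched DMSO accounts for the solvent, treated uninfected cells reveal baseline shifts, and viability monitoring and validated reference genes guard against cell loss or general RNA decline. Infection and harvest are shared between groups, leaving the inhibitor's other actions as the main concern.

Because SB 202190 is present before infection and can disturb endosomal and lysosomal compartments, it might reduce entry or viral RNA synthesis and so weaken the stimulus. To explain an 80% reduction alone, it would need to cut that stimulus roughly fivefold, assuming an approximately proportional response. At five infectious units per cell, halving entry would still leave about 92% of cells infected, although with fewer genomes each. The 8-hour window also largely excludes differences amplified through viral spread, and effects on late assembly or release would matter little. A modest contribution is plausible, but a large early block is less likely than inhibition of p38, which has established roles in cytokine expression and interferon responses. Measuring viral RNA in the existing samples would size this contribution directly.

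The compound also inhibits some other kinases at 20 µM, which is at the upper end of customary cellular use. That limits how precisely the effect can be assigned to p38, but gives no specific reason to think another target dominates these two transcripts. Agreement with a lower dose or an unrelated p38 inhibitor would strengthen the attribution.

The justified conclusion is that about 80% of the later interferon-beta and CXCL10 transcript induction is sensitive to SB 202190, supporting a substantial contribution of p38 signalling in H5N1-infected HUVECs. The result does not locate the affected step or establish direct control of either promoter. In particular, some of the CXCL10 reduction may follow from reduced interferon-beta, and describing the effect as independent of viral replication would require comparable viral RNA levels.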